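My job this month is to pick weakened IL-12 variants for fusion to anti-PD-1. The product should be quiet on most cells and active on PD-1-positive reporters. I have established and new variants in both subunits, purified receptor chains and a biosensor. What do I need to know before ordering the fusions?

Biosensor affinity alone could mislead me. A weakened p35 mutant can bind isolated IL-12Rβ2 poorly, still bind cells, and gain essentially nothing from anti-PD-1 on PD-1-positive reporters. The p40 mutant that binds cells poorly gains a great deal, so that's my lead. For the new variants, I'll compare binding with wild type by flow on cells with the complete receptor, without the targeting antibody. Since that may not predict their rescue, it only sets my order: poor binders that still signal go first. I'll titrate each targeted fusion beside a matched untargeted one and advance those with a clear potency gain.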